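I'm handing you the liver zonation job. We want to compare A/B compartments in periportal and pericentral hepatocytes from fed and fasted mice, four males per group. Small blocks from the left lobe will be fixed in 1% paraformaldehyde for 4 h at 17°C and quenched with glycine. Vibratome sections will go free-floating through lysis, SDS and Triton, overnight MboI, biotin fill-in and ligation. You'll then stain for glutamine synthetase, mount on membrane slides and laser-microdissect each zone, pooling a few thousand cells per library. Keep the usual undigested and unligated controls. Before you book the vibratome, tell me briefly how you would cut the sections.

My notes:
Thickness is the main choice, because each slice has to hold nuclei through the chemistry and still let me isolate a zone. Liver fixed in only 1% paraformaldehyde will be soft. That tempts me to cut thick, but every added layer is more crosslinked tissue between MboI and the chromatin. Which fails first, the handling of a thin slice or the digestion of a thick one? General principles won't decide that, and I am relying on what has been found experimentally. After four hours of this fixation at 17°C, liver holds together at 8 to 10 µm, even through SDS at 65°C, while thicker slices tend to digest poorly despite having both faces exposed. The evidence is slim, and slow diffusion is only a suspected cause.

I'll cut all eight livers at about 10 µm in ice-cold PBS, starting at 0.5 mm/s and 0.75 mm amplitude. Most nuclei will be sliced, so I'll collect roughly twice as many profiles as the cell count we need. I'll also run the undigested and unligated controls from the first sections on a gel before dissecting, since only digestion with MboI itself can confirm the thickness.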